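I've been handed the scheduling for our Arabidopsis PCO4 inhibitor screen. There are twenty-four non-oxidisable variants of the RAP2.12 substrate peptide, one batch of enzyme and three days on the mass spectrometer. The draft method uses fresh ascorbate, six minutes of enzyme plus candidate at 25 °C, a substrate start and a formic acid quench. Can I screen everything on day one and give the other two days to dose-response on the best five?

Two of my three days would rest on that first ranking, so I need to be sure what it ranks. Each candidate is a stand-in for substrate, and each gets a head start on the real thing. That is meant to help slow binders, but it assumes that occupying an enzyme does nothing except block it. If occupancy leaves a lasting change, I measure that too.

With PCO4, a head start for an unreactive mimic can raise the rate several-fold. Probably the enzyme adopts a more active conformation and keeps it once substrate takes over. Holding the vehicle wells for the same six minutes won't cancel this, as they contain no mimic. A useful inhibitor could appear to stimulate, and I'd drop it on the first evening.

So day one becomes a screen with the candidates in the substrate mix, giving 200 µM candidate and 20 µM substrate on combining with enzyme. Preincubation goes in parallel wells as its own condition, and both sets get vehicle and an unrelated peptide. That doubles the samples, so I'll let the screen run into day two. I'll fit each condition over its own linear range, and shortlist candidates that fall below vehicle by more than control scatter on simultaneous addition, even if there are fewer than five. Day three is for their dose-response curves, again with both peptides added together.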